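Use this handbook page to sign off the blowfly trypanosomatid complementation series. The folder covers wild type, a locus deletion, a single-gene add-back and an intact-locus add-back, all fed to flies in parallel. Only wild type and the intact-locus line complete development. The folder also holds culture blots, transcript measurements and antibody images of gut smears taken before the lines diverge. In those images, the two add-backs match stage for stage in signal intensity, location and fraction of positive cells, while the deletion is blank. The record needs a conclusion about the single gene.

1. Note where the stained cells came from. Failed rescue is ambiguous when expression rests on culture protein and insect RNA, because protein can still be missing in the insect. These smears came from fly guts, so that concern does not arise.
2. Cite the intact-locus line as the benchmark. It rescues with the same staining, which shows that the single-gene line makes enough protein at the right stage and place.
3. Enter "the gene alone is insufficient in this deletion background" and sign off. The existing controls support the usual reading, so no further feeds are needed.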